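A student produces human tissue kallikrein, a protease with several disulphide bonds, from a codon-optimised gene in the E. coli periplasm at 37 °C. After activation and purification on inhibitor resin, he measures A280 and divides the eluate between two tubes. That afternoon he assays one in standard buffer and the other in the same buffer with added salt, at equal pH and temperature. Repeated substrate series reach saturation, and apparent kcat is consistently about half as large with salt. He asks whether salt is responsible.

Both tubes were filled from a single eluate, so their contents share one production history.

Question 1. When would the gene and growth temperature cast doubt on a twofold difference?

Answer. They would matter if the samples came from different coding versions or expression temperatures. For an enzyme that folds with difficulty, these can change apparent kcat severalfold, probably through impaired molecules that survive affinity purification. Neither differs between his tubes.

Question 2. Could counting inactive protein by A280 have created his result?

Answer. It could not. Any overestimate of the starting active enzyme applies equally to both tubes and cancels in the ratio. The absolute constants may be low, so he should call them apparent unless he titrates active sites.

Question 3. How should he proceed?

Answer. He should fit each series to v = Vmax[S]/(Km + [S]), calculate kcat = Vmax/[E], and compare the two buffers against the scatter of his repeats. If the halving clearly exceeds that scatter, he can report it as an effect of salt. No new constructs are needed.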